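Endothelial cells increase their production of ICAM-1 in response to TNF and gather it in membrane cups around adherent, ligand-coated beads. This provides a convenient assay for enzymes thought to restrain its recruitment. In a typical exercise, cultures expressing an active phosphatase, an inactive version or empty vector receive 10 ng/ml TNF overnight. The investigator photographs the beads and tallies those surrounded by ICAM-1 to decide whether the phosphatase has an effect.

Equal tallies cannot settle the matter. Heavy stimulation may produce more protein than a regulator can restrain, while a depleted cup remains countable. A sensitive comparison combines near-threshold induction with intensity measurement. Because the window must be found for each system, first construct a TNF dose curve in controls. Test all constructs along its rising portion, including the weakest reliable stimulus, and at the customary dose. Verify comparable ICAM-1 expression, locate beads by phase contrast, and quantify background-corrected fluorescence using identical, unsaturated exposures. The fractional loss equals 1 − (mean active signal / mean control signal).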